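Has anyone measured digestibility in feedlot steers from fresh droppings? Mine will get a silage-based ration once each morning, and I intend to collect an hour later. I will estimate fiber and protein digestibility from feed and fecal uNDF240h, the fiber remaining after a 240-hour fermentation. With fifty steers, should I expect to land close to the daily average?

Don't count on it. In dairy cows fed a dry ration each morning, this marker can cycle, making samples taken 0–4 hours after feeding underestimate digestibility. Your silage-fed steers might do likewise, and extra animals or days would not fix that.

The provisional single-visit time in cows is about 8 hours after feeding. Before trusting any hour, compare it with all-day composites in four to six steers, looking for small differences of mixed sign. Until then, sample every 2 hours for 72 hours and pool by animal and day.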